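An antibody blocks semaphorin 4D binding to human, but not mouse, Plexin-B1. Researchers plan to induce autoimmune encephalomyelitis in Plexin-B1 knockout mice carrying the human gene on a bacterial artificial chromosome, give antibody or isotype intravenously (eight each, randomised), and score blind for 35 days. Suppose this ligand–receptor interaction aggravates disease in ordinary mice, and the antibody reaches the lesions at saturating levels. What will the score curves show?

Your score measures ascending paralysis, so the curves will separate only if the antibody removes a signal that is contributing to motor impairment. You have granted that the pathway aggravates disease and that the antibody saturates it, which leaves the question of whether the human receptor carries that signal in these mice.

If it did not, both groups would effectively be knockouts. You would see overlapping curves, both milder than in wild-type mice, and a good antibody would look inactive. That would require the transgene to be largely silent in the relevant cells, or its product to respond poorly to mouse semaphorin 4D. Neither is likely. A bacterial artificial chromosome usually carries enough native regulatory sequence to give approximately normal expression, the ligand and receptor are well conserved and interact across these species, and the intracellular signalling machinery is conserved too. Partial replacement would shrink the difference without abolishing it.

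Could scores fall without blockade? Nonspecific immunoglobulin effects are covered by the isotype group. An antibody with active effector functions could also damage receptor-bearing cells, but nothing here suggests that, and it matters mainly for attributing the mechanism. With no mouse Plexin-B1 present, there is no unblocked copy of the receptor to mask the benefit.

I expect the antibody curve to run below the isotype curve once disease develops, with a lower peak and a lower cumulative score over the 35 days. Isotype mice should develop ordinary disease, typically starting in about the second week, depending on the induction protocol. Onset may be similar or somewhat delayed with treatment. Protection should be partial, because autoreactive T cells and semaphorin 4D signalling through other receptors remain. If the curves unexpectedly overlap and both are mild, comparing untreated humanised, knockout and wild-type mice would show whether the transgene is responsible.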